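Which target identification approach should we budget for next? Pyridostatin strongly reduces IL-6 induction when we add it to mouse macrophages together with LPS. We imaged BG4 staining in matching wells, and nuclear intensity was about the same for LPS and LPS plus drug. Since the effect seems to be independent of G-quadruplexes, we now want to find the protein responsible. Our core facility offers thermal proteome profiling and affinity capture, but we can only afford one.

Hold off on both, because your images have not excluded G-quadruplexes. LPS given with or before pyridostatin can erase the BG4 increase, and co-treatment can suppress cytokines regardless.

First stain unstimulated macrophages given either drug or vehicle, keeping your IL-6 assay's dose and duration. Divide the treated mean nuclear intensity by the vehicle mean in each of three independent experiments. If the ratio consistently exceeds one, stabilization is supported and remains a candidate mechanism, though an unproven one. Your flat co-treatment result cannot by itself justify a search for a protein target.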